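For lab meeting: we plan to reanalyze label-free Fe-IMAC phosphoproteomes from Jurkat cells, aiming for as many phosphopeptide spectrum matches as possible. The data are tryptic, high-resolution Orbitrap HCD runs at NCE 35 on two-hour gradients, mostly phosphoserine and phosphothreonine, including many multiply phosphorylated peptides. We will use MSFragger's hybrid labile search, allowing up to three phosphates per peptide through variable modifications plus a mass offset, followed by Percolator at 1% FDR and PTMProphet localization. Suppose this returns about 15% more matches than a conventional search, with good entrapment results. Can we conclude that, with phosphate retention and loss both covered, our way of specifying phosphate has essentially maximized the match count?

The entrapment results make it unlikely that the 15% gain comes from inflated false discoveries. They say nothing about correct matches still being missed, however, and PTMProphet only localizes phosphates on peptides already identified. The question is whether the search represents the fragments these peptides actually produce.

A variable modification puts 79.966 Da on a residue and expects the fragments containing that residue to retain it. A labile mass offset accounts for the precursor mass while allowing fragments to lack the modification. Only one offset is applied per peptide, so a single-phosphate offset lets just one phosphate be treated as labile. A triply phosphorylated peptide is then modeled with at least two retained. Its precursor mass is covered, but fragments that have lost two or three phosphates are not.

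That omission would matter little with gentle fragmentation, mostly phosphotyrosine, or almost exclusively singly phosphorylated peptides. Here, however, phosphoserine and phosphothreonine readily lose phosphoric acid at NCE 35, and multiply phosphorylated peptides are common. Taking an illustrative, independent loss probability of one half per site, a quarter of fragments spanning two sites lose both, and half of those spanning three lose at least two. Strong spectra may still be identified from the remaining ions, but marginal ones can fall below threshold. If multiply phosphorylated peptides supplied a quarter of the matches and better modeling increased their number by a fifth, the total would rise by 5%. Those figures are guesses, but they show that the remaining gain could be appreciable beside 15%.

Offsets for two and three phosphates would allow those losses, although they also enlarge the search space, so the net benefit has to be measured.

The count therefore cannot be called maximized, because multiple phosphate loss remains a plausible source of missed matches. Rerun a representative subset with offsets of 0, 79.966, 159.933 and 239.899 Da, reducing the variable phosphate allowance correspondingly, and compare matches with up to three phosphates under the same FDR and entrapment checks.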